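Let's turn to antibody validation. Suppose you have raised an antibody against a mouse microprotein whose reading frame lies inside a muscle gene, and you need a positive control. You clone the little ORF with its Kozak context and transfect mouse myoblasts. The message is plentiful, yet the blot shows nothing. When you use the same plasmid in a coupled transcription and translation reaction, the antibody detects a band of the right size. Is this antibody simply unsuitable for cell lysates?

You can't judge that yet, because your positive control may contain almost no antigen. When you lifted out that ORF, you discarded the RNA that ribosomes normally travel along to reach it. That stretch can help them recognize the start, and without it they may slide straight past. Its contribution can even exceed the penalty from the upstream AUGs it carries.

So put three plasmids into your myoblasts. Keep the present one. In the second, include all the native sequence back to the beginning of the muscle transcript. In the third, use that same sequence with its upstream AUGs mutated, which is your best bet for yield. Measure the message, run the blot, and check that any new band vanishes when you mutate the microprotein's own start.

Why doesn't the test-tube band settle things? Extracts can favor the very construct that fails in cells. A leader that helps greatly from DNA may help modestly from transfected RNA and hurt in a lysate. We don't know why, and the limited evidence is human, so these three plasmids are how you learn whether it applies to your mouse gene.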